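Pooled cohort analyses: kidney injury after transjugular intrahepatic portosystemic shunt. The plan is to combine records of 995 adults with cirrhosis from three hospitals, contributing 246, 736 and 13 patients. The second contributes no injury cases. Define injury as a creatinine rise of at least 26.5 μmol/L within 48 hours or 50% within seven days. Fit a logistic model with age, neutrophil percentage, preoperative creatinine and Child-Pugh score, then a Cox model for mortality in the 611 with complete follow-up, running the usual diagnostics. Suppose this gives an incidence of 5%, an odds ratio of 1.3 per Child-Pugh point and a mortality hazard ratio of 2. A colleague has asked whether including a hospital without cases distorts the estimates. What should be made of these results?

Let's put the counts on the board. Five percent of 995 is about 50 cases, and all must come from the two hospitals with 259 patients between them. That gives about 19% there, against none in 736. At 19%, we would expect about 140 cases in the second hospital, and even at 5% we would expect 37. Chance cannot explain zero, and healthier patients are scarcely credible as an explanation when a rise of just 26.5 μmol/L qualifies. Most likely, postoperative creatinine was not measured or extracted properly, or that hospital supplied only patients without injury.

Now we follow this into the models. Three quarters of our cohort can apparently only be non-cases, so the logistic model partly learns which hospital a patient attended. If the second hospital has lower Child-Pugh scores, the odds ratio is inflated, and if it has higher scores, the ratio is suppressed. Modest differences could matter for an estimate of 1.3.

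The mortality analysis does not escape. At least 352 of its 611 patients must come from the second hospital, so they dominate the comparison group. Missed injuries there would tend to dilute the hazard ratio, while differences in survival or death recording between hospitals could move it either way. Routine diagnostics can pass despite all this.

So our colleague is right to worry, and we should not report these pooled figures as they stand. The 5% is very probably a substantial underestimate, and neither 1.3 nor 2 is dependable, although both associations may be real. We should audit the second hospital's selection rules and serial creatinine values, treating untested patients as unknown. Meanwhile, we should report incidence by hospital, about 19% for the other two combined, and refit both models in those two, accounting for site. Simply adding a hospital term produces separation in the logistic model and cannot recover missing cases.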